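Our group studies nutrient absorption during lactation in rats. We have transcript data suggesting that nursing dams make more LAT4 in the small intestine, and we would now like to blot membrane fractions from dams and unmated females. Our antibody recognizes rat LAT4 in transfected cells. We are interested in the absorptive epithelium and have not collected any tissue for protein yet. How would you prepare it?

Most people would scrape off the mucosa and freeze it at once. In mice, that can destroy much of the blottable LAT4, probably by mixing injured cells with digestive proteases. Rat intestine presents the same hazard, so I would separate clean, whole villi first.

Slit the segment, gently clear its mucus and shake short pieces through three changes of PBS without calcium or magnesium. Turn them slowly for half an hour in the same buffer plus 2 mM EDTA. Move them to fresh PBS and invert, gently at first and then firmly, checking under a microscope for released villi. Spin these down at roughly 400 × g for five minutes and rinse before sonication and membrane isolation. Maintain 0–4°C and include protease and phosphatase inhibitors.

These conditions come from mice, so volumes and agitation may need adjusting. Prepare neighboring segments from one spare rat both ways, and compare the full-length band and smaller fragments. Villi suit your question about absorption, but they will not tell you about crypts.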